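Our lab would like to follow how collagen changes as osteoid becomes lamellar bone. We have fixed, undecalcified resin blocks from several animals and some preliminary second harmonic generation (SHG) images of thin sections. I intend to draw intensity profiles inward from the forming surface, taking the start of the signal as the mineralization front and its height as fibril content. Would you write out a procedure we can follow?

Identify your regions from a mineral map of the very section used for SHG. Expect deep, unmineralized osteoid to be brighter than adjacent mature bone, even though it holds far fewer fibrils. Its molecules appear sufficiently ordered to produce SHG, and mineral may attenuate the bone signal. Your profiles would therefore invert the fibril ranking and push the front outward by the band's variable width, around 8 µm.

1. Capture both regions in one frame of an unstained 4 µm section. Excite at 910 nm, detect at 450–460 nm, and adjust gain so the osteoid does not saturate.

2. Obtain backscattered electron images or calcium and phosphorus maps of that section. A serial section will not match closely enough.

3. Overlay the images using osteocyte lacunae. Outer edges are unreliable because high-energy backscatter can miss osteoid. Provisionally mark the adjoining band with SHG but little mineral as deep osteoid. Some forming surfaces lack it.

4. Rotate crossed polarizers to look for birefringent bands continuous with the lamellae, which support that assignment. Any superficial osteoid has disordered fibrils and no birefringence.

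5. Choose neighboring areas with similar lamellar orientation and compute (osteoid intensity − background)/(bone intensity − background). Anticipate a value above one, and estimate it across animals. Use the calcium profile to analyze the mineralization gradient, about 10 µm wide, separately.

6. Assess fibrils with transmission electron microscopy or small-angle X-ray scattering. Look for sparse fibrils, or oriented scattering without the 67 nm reflection. A missing reflection alone is inconclusive because mineral strengthens it.

The evidence for this ordering is narrow, and attenuation is unproven. You can probe it by decalcifying a section and imaging it again. Do not presume the ordering holds in decalcified tissue, thick specimens, woven bone or superficial osteoid.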